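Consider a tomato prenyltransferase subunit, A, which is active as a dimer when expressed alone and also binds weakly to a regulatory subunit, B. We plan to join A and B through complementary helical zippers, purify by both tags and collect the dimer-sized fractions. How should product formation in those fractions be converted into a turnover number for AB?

Product comes from every active species in the tube. Because A pairs with itself, these may include AA. Homodimer is known to persist through comparable purification of EGF-bound, kinase-deleted EGFR/HER2, so it is a risk to check for this enzyme, with no proportion assumed.

Let the pool contain only AB and AA, with fractions f and 1 − f. An average dimer then holds f copies of B and f + 2(1 − f) = 2 − f copies of A. The molar ratio of A to B is therefore R = (2 − f)/f, which rearranges to

f = 2/(R + 1).

If the species work independently, the observed rate per dimer is k_obs = f × k_AB + (1 − f) × k_AA. Hence

k_AB = [k_obs − (1 − f) × k_AA]/f.

Simply dividing product formation by total dimer silently sets f to one. Yet if R were 3, f would be one half, and a completely inactive AB would appear to retain half of AA's activity.

So measure R in the assayed fractions by quantitative mass spectrometry, assay AA under matching conditions, and calculate turnover from the last equation.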